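Going by mass alone, an analyst would take an infection marker in beer for the plant compound coumaroylserotonin. It is really an isomer, with an oxygen placed elsewhere, as its fragments reveal.

Someone purifying an antibody fragment from bovine plasma can be similarly misled by a tidy size-exclusion peak, which also contains cattle antibody light chains of almost equal size.

In each, one measurement merges two substances.

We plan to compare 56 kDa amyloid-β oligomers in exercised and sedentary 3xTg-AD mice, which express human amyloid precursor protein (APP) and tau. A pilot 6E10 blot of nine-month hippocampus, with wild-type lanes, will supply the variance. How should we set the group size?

The calculation assumes that this band, like those peaks, holds one substance. Yet mice with mutant human tau and no human APP can give a 6E10 band near 55 kDa, perhaps because the antibody binds tau. The evidence is sparse, but if it applies here, oligomers will be overcounted, and extra animals will only make the wrong number more precise.

Settle identity in the pilot. Include a tau-only transgenic matched for age, region and extraction, and confirm by a human tau blot that it has at least as much tau as the samples. If it gives the band, do not subtract its signal, since lines differ in expression. Postpone the power calculation until tau depletion and amyloid-β end-specific antibodies have established what you would be counting.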